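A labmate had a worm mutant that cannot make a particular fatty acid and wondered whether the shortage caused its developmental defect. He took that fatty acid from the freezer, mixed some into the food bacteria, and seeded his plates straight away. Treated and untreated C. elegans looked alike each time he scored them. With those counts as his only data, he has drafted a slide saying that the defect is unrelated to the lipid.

That slide is premature. With this feeding route, a free acid can be ineffective where its methyl ester rescues, presumably through better uptake. He should redo the assay with the ester, mixing it into the bacteria just before seeding. A starting dose is 50 µM, or 0.5 µL of 100 mM ethanol stock per milliliter of agar. Matched solvent and free-acid plates will show whether form matters for his lipid, which is not guaranteed. Any remaining negative deserves trust only after he confirms that the lipid or its products reached washed worms.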